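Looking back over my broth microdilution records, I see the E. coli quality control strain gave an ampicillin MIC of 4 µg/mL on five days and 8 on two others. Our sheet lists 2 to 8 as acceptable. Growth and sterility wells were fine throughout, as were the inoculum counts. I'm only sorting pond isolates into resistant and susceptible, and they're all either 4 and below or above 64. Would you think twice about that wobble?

No, that is normal performance. Broth microdilution is generally reproducible to within one doubling dilution, and all seven of your results fall in range on two adjacent values. A strain whose true endpoint lies near 4 µg/mL needs only slight growth in that well to be read as 8. With your growth, sterility and inoculum checks also in order, there is nothing to repeat.

It has no bearing on your calls, either. Assuming the pond isolates are E. coli or related Enterobacterales, the CLSI ampicillin breakpoints are 8 µg/mL or below for susceptible, 16 for intermediate and 32 or above for resistant. An isolate at 4 would still be susceptible if it read one dilution higher, and one above 64 would still be resistant if it read one lower.

Keep including the control strain with each batch. I would only investigate if it fell outside 2 to 8, or moved to 8 and stayed there for many runs. In that case, make fresh ampicillin first, since it loses potency in solution and pushes MICs upwards. Single-use aliquots at −80°C help prevent that.

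For the write-up, name the breakpoint standard and edition, and state that the control MIC was 4 to 8 µg/mL and within range on all seven days.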